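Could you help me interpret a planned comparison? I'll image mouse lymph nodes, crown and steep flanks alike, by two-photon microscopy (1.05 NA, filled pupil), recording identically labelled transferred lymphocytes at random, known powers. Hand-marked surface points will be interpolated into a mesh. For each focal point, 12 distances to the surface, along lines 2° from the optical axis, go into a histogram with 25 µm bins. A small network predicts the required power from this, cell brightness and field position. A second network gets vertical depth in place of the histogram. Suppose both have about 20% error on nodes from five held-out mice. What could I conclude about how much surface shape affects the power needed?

The comparison depends on what the histogram knows that vertical depth doesn't, so start with the geometry. Assuming water immersion, 1.05 NA gives a cone half-angle of about 52°, and a uniformly filled pupil sends roughly half its power in beyond 34°. For a cell 200 µm deep, the cone is about 500 µm across at a flat surface. Your 2° lines sample a ring only 14 µm across.

Now put that cell under a 45° flank. Your twelve distances run from roughly 193 to 207 µm, against 200 µm under the crown. That spread is smaller than one 25 µm bin, and probably comparable to the mesh error. Straddling a bin edge leaks a little slope information, but mostly the histogram just encodes depth.

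Meanwhile, rays at 35° travel roughly 245 µm under a flat surface, but from 145 µm to several hundred under that flank. With a scattering length of roughly 100 µm, the shortest route transmits nearly three times as much, and the longest almost nothing. Attenuation favours shorter paths, but doesn't confine the light to 2°. Using twelve lines at one inclination could be adequate if they sampled this spread, but yours miss it.

You could therefore conclude almost nothing about how much shape matters. Both networks receive essentially the same information, so similar errors are expected even if shape contributes much of that 20%. Recompute the histograms from the same meshes at, say, 20°, 35° and 50°, weighted by pupil power, and retrain. Also check whether the depth-only residuals vary with local slope at matched depth. Neither requires new imaging.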